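Similar survival in resting and dividing cultures looks like proof that rest gives no protection from stress. But stress sends many of the dividing cells into rest, where they survive better and narrow the gap. Following those converts separately brings the protection back into view.

Likewise, mice choosing between two sides can appear to repeat their mistakes. While engaged they tend to switch after an error, but disengaged runs on one side overwhelm this in the overall estimate. Both measurements mislead by merging subpopulations that behave differently.

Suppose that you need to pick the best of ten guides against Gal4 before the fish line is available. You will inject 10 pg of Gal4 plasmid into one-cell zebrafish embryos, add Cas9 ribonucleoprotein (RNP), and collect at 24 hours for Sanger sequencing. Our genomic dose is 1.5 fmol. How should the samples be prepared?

Injected DNA also divides into subpopulations, and an unresponsive one will weaken the apparent response. Nuclear copies, like engaged trials, carry the effect of interest. Cytoplasmic copies probably escape editing, so whole-embryo lysis can make useful guides look inactive. Unlike cells or trials, these copies cannot be sorted during analysis, so isolate nuclei first.

1. After the plasmid, inject about 3 fmol of RNP into the yolk. Plasmid targets need about twice the genomic dose.
2. Dechorionate, wash and homogenise 20 embryos, keeping them ice-cold.
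3. Spin at 10,000 × g for 8 minutes at 4°C, and remove the supernatant.
4. Resuspend in 200 µL of buffer, underlay with 200 µL of 1 M sucrose, and spin at 5,000 × g for 8 minutes. Repeat once.
5. Extract DNA from the nuclear pellet.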